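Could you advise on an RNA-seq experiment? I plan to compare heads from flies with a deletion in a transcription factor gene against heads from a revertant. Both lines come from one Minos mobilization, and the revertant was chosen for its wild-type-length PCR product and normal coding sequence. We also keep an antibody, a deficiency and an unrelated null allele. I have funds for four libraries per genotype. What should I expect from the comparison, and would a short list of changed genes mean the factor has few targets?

Most people would make the libraries straight away and trust the revertant as their baseline. However, a Minos line can have no detectable protein even after complete excision with its coding sequence intact. If yours is such a line, expect real differences to shrink or vanish, because both groups would be short of the factor. Extra replicates would not help. The frequency of these lines is unknown, so test yours first.

Confirm that the antibody gives only background in animals lacking the gene. Stain homozygous revertant brains alongside wild type and the null, using identical imaging settings, and check for any known mutant phenotype.

If staining is consistently weak, put the revertant over the deficiency and over the unrelated null, then score protein and phenotype. Complementation would point toward a background mutation or staining fault. Failure to complement means you should keep it as an allele, test cDNA rescue and stain your other excisions for a replacement.

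Order libraries only once you have a control with normal protein and phenotype. Until then, draw no conclusion from a short gene list.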